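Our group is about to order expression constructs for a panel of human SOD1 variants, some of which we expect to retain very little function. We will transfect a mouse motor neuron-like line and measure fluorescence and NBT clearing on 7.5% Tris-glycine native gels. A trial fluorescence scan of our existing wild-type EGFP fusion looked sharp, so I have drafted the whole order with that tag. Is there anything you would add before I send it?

A sharp scan cannot tell you whether the activity band will be clean, because the cells' own SOD1 is not fluorescent. In this gel system, that mouse enzyme runs so near SOD1-EGFP that densitometry cannot reliably separate them. A nearly dead variant could be credited with host activity and appear partly functional.

Change the order to tdTomato fusions, including wild type and an inactive G85R control. Order EGFP versions only if you want them for imaging or denaturing blots.

When the plasmids arrive, start with wild-type, G85R, and untransfected lysates. Scan the gel, stain it with NBT/riboflavin, and superimpose the images. The last two lanes must lack clearing wherever the fusion runs. If they do not, alter the run time or acrylamide percentage. This check matters because tdTomato's advantage has only been described qualitatively, in one system.

Then run the panel at a loading that keeps both readouts linear. For a consistent set of fusion species, calculate background-subtracted clearing over fluorescence, leaving out the mouse band. Express each result relative to wild type on the same gel, and list dimer fractions alongside.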